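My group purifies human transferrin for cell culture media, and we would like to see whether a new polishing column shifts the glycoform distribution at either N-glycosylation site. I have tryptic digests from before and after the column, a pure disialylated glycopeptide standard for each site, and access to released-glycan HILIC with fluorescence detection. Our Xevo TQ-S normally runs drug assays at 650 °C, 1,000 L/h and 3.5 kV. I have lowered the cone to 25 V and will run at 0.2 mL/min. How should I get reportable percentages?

Check first that the sialic acids survive your source. Any that fall off turn disialylated material into apparently monosialylated material. Lowering the cone may have protected nothing, because on the TQ-S this loss can be driven by desolvation temperature and gas flow, with a smaller contribution from capillary voltage. You could get identical ratios at every cone setting and have all of them wrong.

1. Build transitions for each glycoform. Try m/z 138 as the product, since it can be more sensitive than 204 or 366.

2. Inject each standard at your present settings. Call its area P, and call the monosialylated area at the same retention time D. Your measure of damage is F = D/(D + P).

3. Reset to roughly 400 °C, 400 L/h and 3 kV, with the cone at 45 V and the offset at 55 V.

4. Give this step the most time. Change temperature, gas and capillary voltage in one factorial experiment around those values, repeating the center to estimate noise. Model both F and P for each site, and settle where F is minimal but minor glycoforms will still be measurable. If your flow demands extra gas, check F again whenever you add some.

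5. Vary cone and offset while watching F. The evidence that they matter little covers only one Lys-C antibody glycopeptide backbone on this model, so your tryptic peptides may behave otherwise. If F does not change, use whatever gives the most signal.

6. Calibrate the residual response differences with k = HILIC fraction/MRM fraction, and express each area A as kA/Σ(kA). Glycans released from whole transferrin pool both sites, so site-specific factors require release from each site's isolated glycopeptides.

7. Test the corrected assay on material you did not use for calibration. If the most sialylated forms still come out low, remeasure F before drawing conclusions about the polishing column.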